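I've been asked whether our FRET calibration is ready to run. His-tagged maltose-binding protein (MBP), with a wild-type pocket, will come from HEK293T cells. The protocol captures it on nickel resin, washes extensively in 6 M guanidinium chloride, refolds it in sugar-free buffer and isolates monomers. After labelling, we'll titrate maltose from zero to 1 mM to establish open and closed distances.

Incomplete saturation is no concern, since 1 mM is about 500 times the Kd. What gives me pause is calling a cell-derived protein empty, because a leftover input can make a blank behave as though treated. The channel TRPM2 stays inactivated in nominally calcium-free washes, probably by gripping trace calcium. Wild-type MBP can similarly purify closed from these cells, apparently holding a host ligand through washing and ion exchange. That would normally send me to W340A and 10 mM maltose.

But such carryover requires a folded pocket. In 6 M guanidinium chloride MBP is unfolded, so a noncovalently held ligand leaves with the wash, and the refolding buffer offers no replacement. I'll approve the protocol as written, keeping the wild-type pocket and taking both distances from the planned titration to 1 mM.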